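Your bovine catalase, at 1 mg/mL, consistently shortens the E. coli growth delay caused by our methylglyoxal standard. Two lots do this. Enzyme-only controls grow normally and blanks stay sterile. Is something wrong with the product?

Probably not. Catalase at 1 mg/mL can partly relieve inhibition by methylglyoxal alone, so with two lots agreeing and clean controls, the effect is likely real. The cause isn't settled, but it may be mopping up some methylglyoxal simply by being a protein. Methylglyoxal reacts with arginine, lysine and cysteine residues, and 1 mg/mL could supply enough of them to matter near the inhibitory threshold.

The other good possibility is that the enzyme is removing real peroxide, which can be present in methylglyoxal solutions or form when they react with the medium or cells.

To tell these apart, run your standard alone, with active catalase, with heat-inactivated catalase and with BSA, all proteins at 1 mg/mL. Check that the heated enzyme no longer fizzes in 3% peroxide, and give more weight to the BSA if it precipitates. If the inactive proteins also shorten the delay, that points to scavenging. If only active enzyme does, peroxide is likely contributing, so test the stock and the dosed medium with peroxide strips and try fresh standard in fresh, light-protected medium.

On the same plate, try catalase at 0.1 and 0.01 mg/mL alongside a peroxide control. Scavenging should fade on dilution, while peroxide removal should largely persist. Then use the lowest dose that fully rescues that control, keeping a matched protein control in later runs. If neither explanation fits, test the enzyme's buffer alone and send us the curves and lot numbers.

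If you're also testing honeys such as manuka, crediting all the rescue to peroxide can overstate its share. Run artificial honey with matched methylglyoxal, with and without catalase, and only claim a peroxide contribution where the real honey's delay shortens by clearly more.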